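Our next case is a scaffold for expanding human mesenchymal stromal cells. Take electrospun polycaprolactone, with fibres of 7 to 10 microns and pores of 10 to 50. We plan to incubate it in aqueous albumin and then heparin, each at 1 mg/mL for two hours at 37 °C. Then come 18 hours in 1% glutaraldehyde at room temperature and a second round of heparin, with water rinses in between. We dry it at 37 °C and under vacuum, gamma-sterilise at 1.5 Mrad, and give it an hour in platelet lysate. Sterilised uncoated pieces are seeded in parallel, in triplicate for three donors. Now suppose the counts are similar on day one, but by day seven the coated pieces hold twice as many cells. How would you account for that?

Similar counts on day one suggest that attachment was comparable, so I need to explain one extra doubling over six days. That is a modest change, roughly equivalent to shortening the doubling time from three days to two.

Could processing have changed the architecture? Polycaprolactone melts near 60 °C, hydrolyses over months to years, and neither swells appreciably in water nor offers amines for glutaraldehyde to crosslink. About a day of soaking followed by mild drying should leave such thick fibres intact, and both groups are sterilised. The coating is probably tens of nanometres thick at most, against pores of 10,000 to 50,000 nanometres. I would need micron-scale changes to explain the growth, so I dismiss this.

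Could the coating or its cargo run short? These fibres offer roughly 0.5 square metres per gram, so a 10 mg piece needs around 10 micrograms of albumin for a monolayer, against 1,000 in a millilitre of solution. Even a microgram of retained heparin would be ample for the nanogram quantities of growth factors captured from lysate. Those factors may dwindle during the week, but heparin protects several of them, and a few days of stimulation could supply the extra doubling.

I also notice that the uncoated pieces apparently receive no lysate. Lysate proteins adsorb to bare polymer too, so some of the benefit might occur without heparin. That limits how I divide the credit, although heparin should retain active factors better.

I would attribute the twofold gain to faster proliferation on the biochemically modified surface, most likely because the albumin-anchored heparin holds and presents platelet factors such as PDGF and FGF-2, with adsorbed adhesion proteins helping. The result supports the complete coating and lysate treatment. To isolate the coating's contribution, I would add uncoated pieces given the same hour in lysate.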